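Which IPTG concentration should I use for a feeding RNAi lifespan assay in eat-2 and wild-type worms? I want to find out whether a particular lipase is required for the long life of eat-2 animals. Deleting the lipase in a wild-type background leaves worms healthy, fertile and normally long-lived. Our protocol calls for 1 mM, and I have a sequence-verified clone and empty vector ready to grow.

The standard choice is 1 mM for strong silencing, which can backfire when an essential gene is knocked down as a stress: both strains may die so quickly that a difference in tolerance disappears. Your lipase is dispensable for normal survival, however, and your question requires removing its function. Partial silencing could leave enough enzyme to sustain longevity.

Use 1 mM. Put both strains on RNAi and identically induced vector, confirm depletion by qRT-PCR, and test whether the eat-2 lifespan advantage shrinks.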